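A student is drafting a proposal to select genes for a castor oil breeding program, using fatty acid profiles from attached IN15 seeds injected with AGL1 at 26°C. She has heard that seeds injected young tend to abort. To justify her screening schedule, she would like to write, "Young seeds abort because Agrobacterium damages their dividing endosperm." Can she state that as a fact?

**Is her explanation established?**

No, the cause is unknown. Dividing endosperm may be vulnerable, or the wound, liquid volume or bacterial dose may overwhelm young seeds.

**What can she state firmly?**

Under these conditions, injection 20–30 days after pollination aborts nearly all seeds within 20 days. Injection at about 40 days loses half or slightly more.

**What should she propose?**

She should justify her schedule by survival alone, inject at about 40 days, and budget for 60% loss. Because an early fatty acid rise can fade, she should select genes using harvests 5, 10 and 20 days later, each with empty-vector controls.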